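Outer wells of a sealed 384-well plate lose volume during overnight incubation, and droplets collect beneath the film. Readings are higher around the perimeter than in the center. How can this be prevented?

This is most likely evaporation driven by a temperature gradient, made worse by an imperfect seal at the edges. Droplets form when the film is cooler than the liquid, and the outer wells, which change temperature fastest and are hardest to seal, lose the most water. Their contents become concentrated, which raises the readings.

Start with a better seal and a more even temperature. For a biochemical assay, use a foil heat seal, or press adhesive foil onto a dry plate with a roller, paying attention to the perimeter. Bring the plate and reagents to incubation temperature first, then incubate in a closed box with damp towels, away from the fan and door. Avoid direct contact with a warm shelf, and sandwich the plate between two prewarmed, water-filled plates. On a heating block, keep a heated lid a few degrees above the block. Live cells need a breathable seal or low-evaporation lid in a well-humidified incubator instead.

Before reading, let the plate reach reader temperature while sealed, then spin it for a minute at about 1,000 g, or much more gently for cells. Mix briefly if the assay allows, and remove the film just before the read.

To find which problem dominates, fill a plate with a uniform dye solution, read it, then seal and weigh it. Weigh it again after the overnight incubation, spin it and reread. Lost weight means vapor is escaping, so change the seal. Steady weight and uniform readings after spinning mean condensation was responsible. A ring already present in the first read points to dispensing or the reader, while an even dye plate alongside an uneven assay suggests temperature is affecting the reaction itself.

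If some edge effect remains, increase the volume to 50 µL or more in standard wells, or try a shorter or cooler incubation. As a last resort, fill the outer two rows and columns with buffer and use the inner 240 wells, with controls spread among them.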